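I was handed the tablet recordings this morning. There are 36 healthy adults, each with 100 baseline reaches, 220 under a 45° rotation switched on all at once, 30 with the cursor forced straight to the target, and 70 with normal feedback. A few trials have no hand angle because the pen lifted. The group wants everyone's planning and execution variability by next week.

The all-at-once rotation catches my eye. It will make the fast state large, and that state's noise seems to grow with it. With constant variances, I could overestimate execution variance by half and miss most fast planning variance while reproducing the mean perfectly well.

I'll write hand angle as y = cᵀx + v, with slow and fast states x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ and Var(v) = σ². The update is x_next = Fx + bu + gv + w, where u is required compensation and b holds error sensitivities. My crucial choice is Cov(w) = Q = diag(s², s² + κ²x_f²).

With diagonal retention matrix A, feedback trials have F = A − bcᵀ and g = (q−1)b. The forced trials have F = A, g = qb and u = 0. I'll fit q, the anticipated fraction of execution noise, between zero and one.

For each person, I'll maximize the Kalman likelihood, tracking predicted mean m and covariance P:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

I'll substitute m_f² + P_ff for x_f². Pen lifts get K = 0 and no likelihood term.

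The evidence for scaling is thin, so I need two rivals with κ = 0, one with constant execution variance and one with σ² + λ²(previous error)². I'll compare AIC, but expect more from residuals around the noise-free trajectory, rather than filter innovations. I'll average their variance and lag-one autocovariance across people in 21-trial windows, treating each model's simulations identically. Persistent planning noise should lift early autocovariance. Error-dependent execution noise should depress it and make variance spike at washout.

If scaling wins, I'll hand over σ², s², κ, q and trial-averaged fast planning variance, since no single planning percentage holds throughout. Refitting simulations from all three models will show precision and bias. I must also mention that deliberate re-aiming may count as fast planning noise.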